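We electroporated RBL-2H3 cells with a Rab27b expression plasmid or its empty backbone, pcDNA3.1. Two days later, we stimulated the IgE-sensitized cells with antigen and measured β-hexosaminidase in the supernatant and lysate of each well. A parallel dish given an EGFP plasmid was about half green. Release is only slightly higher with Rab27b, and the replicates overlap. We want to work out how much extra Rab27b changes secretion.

Repeat the experiment with 0.6 mg/ml G418 from 24 to 48 hours after electroporation. The reason follows from how a well produces its signal.

Suppose all cells hold similar amounts of enzyme. Ordinary cells release a proportion R, whereas expressing cells, a fraction p of the population, release R + Δ. The well reports:

(1 − p)R + p(R + Δ) = R + pΔ.

Subtracting the control leaves pΔ, so your measurement loses half the effect.

Your backbone confers neomycin resistance. Although stable lines take a week or more, one day of selection can raise the expressing fraction to q, nearly 0.9. The measured difference then grows by q/p, a little under twofold. If expressing cells all survive, relative yield is p/q, so prepare at least twice as many cells.

Select the empty-vector cells identically, wash away dead cells, and sensitize and assay equal viable numbers. The evidence for such fast enrichment comes from one laboratory, so measure p and q by flow cytometry using an EGFP plasmid with the same resistance.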